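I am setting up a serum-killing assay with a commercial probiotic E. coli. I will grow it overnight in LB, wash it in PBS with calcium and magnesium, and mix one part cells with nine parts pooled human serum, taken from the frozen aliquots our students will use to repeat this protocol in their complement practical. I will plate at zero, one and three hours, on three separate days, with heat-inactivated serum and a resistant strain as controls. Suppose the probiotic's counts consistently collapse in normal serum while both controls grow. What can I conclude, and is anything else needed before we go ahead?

You could conclude that the probiotic is sensitive to a heat-labile activity in this serum, almost certainly complement. That is biologically unsurprising, since a strain can do well in the gut while lacking the long O-antigen or other surface defenses needed to survive in serum.

The other explanations fit poorly. Residual antibiotics from a donor, poor nutrition or damage during washing should also affect the probiotic in heat-inactivated serum, where it grows. Antibody-mediated clumping can lower colony counts without killing, but antibodies largely survive standard heat inactivation, so that too should appear in the control. Growth of the resistant strain shows that the untreated serum is not indiscriminately toxic. The time-zero plates establish the inoculum, and three separate days make a dilution slip an implausible cause. Overnight cells can be hardier than exponential ones, but that would tend to conceal killing, and you would have seen it regardless.

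For the practical to work, the students' serum must have active complement, and their cells must be in a comparable state. You are testing the very frozen aliquots they will use, with the same culture and washing protocol, so the collapse itself demonstrates both as well as a trial run reasonably can. The assay does not identify the activation pathway or establish the probiotic's safety in people, but the exercise needs neither claim.

Given that outcome, I would go ahead with the protocol unchanged. The students can describe their result as heat-labile serum killing consistent with complement, and your three runs will give them a sound expected range.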